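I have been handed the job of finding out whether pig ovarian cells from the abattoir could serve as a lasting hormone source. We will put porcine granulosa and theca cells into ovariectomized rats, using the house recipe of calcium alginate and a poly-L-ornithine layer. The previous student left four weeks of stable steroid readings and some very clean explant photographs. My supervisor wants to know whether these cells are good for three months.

I should follow estradiol weekly for the full 90 days and add a strontium-gelled arm beside the calcium one. Otherwise I could reject good cells for a fault in their packaging. With rat cells, coated calcium capsules can start losing estradiol output somewhere around days 40-60, while progesterone stays put, gonadotropins stay down and little scar forms. Four good weeks cannot settle my question.

Calcification is a possible cause, though unproven, and the case for strontium is thin. Labs also disagree: uncoated calcium beads under the skin can keep working for about three months, and nobody knows why. I have to see what pig cells do here.

First I will pilot strontium chloride concentrations for sound capsules, survival and secretion. I need intact controls and empty capsules for both gels. Then I will compare each rat's slope beyond day 40 and stain early and late explants for mineral.

If only the calcium arm mineralizes and loses estradiol, I will blame the material before luteinization. If both fade, or progesterone rises, I will examine oxygenation, luteinization and cell loss, including rejection of this cross-species graft.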